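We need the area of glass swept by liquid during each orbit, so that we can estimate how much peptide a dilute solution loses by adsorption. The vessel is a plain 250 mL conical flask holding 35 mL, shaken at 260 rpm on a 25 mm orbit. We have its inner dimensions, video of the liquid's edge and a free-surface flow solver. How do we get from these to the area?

Most people would revolve a quarter circle topped by a sloping line, simulate, and integrate up to the crest. But consider how the filmed heights arise. Rotating acceleration drives liquid from the base onto the cone across smooth glass. A quarter circle ends vertically, whereas the cone leans inward by α, so the simulated liquid must cross a kink.

The wall offset is below a millimetre, yet crest and tail can drop by a centimetre or more, probably because the flow is disturbed. The swept area then comes out too small.

To remove the kink, take maximum radius R and corner radius r. After turning through θ from the floor, the arc has height z = r(1 − cos θ) and radius s = R − r + r sin θ. Matching the cone's slope requires θ = 90° + α, giving

z = r(1 + sin α) and s = R − r(1 − cos α).

Start the cone there. The kink's effect is poorly known across conditions, so check against the video, expecting a crest within about 3 mm and no false tail shoulder. Then integrate 2πs along the swept profile's length.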